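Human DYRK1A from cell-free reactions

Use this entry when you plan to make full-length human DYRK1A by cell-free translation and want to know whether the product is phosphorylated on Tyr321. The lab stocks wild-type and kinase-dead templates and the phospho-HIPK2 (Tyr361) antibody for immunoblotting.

1. Translate Y321F as well. The antibody detects this mutant of truncated rat DYRK1A from bacteria despite its missing target. That isn't established for cell-free products, so check yours.
2. Blot all three proteins together in equal amounts, because kinase-dead protein loses all autophosphorylation and cannot identify a site.
3. Treat Y321F signal above kinase-dead background as a lack of site specificity. Trust signal loss only if Y321F autophosphorylates elsewhere, since the mutation can weaken the kinase.
4. Unless this check supports specificity, log a band seen in wild type but not kinase-dead protein as "tyrosine autophosphorylation".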